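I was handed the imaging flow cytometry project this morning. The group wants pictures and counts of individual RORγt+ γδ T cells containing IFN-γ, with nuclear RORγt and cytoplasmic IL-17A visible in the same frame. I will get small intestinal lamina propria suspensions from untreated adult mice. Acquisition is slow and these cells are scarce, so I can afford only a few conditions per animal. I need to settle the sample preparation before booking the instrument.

The camera can only record cytokine that I have induced, and plain PMA/ionomycin would leave the IFN-γ channel nearly dark. My reflex would be to add IL-12, but that is weaker at bringing out the very cells we want pictured, those holding both cytokines. IL-23 suits them better, probably because they keep their type 3 receptors while expressing Tbet.

So I will start with 40 ng/mL mouse IL-23 in complete medium, for 3 hours at 37°C without monensin. Next I will add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop, wait 3.5 hours, wash with cold PBS and stain.

I still need monensin-only and unprimed PMA/ionomycin/monensin aliquots. My count will be all IFN-γ+ cells as a percentage of live, focused, single RORγt+ γδ T cells, less the monensin-only background, broken down by IL-17A status. The figure legend must state the stimulus.

IL-23's lead over IL-12 is not firmly measured, so I will spend my one spare condition on 20 ng/mL IL-12 with identical timing.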